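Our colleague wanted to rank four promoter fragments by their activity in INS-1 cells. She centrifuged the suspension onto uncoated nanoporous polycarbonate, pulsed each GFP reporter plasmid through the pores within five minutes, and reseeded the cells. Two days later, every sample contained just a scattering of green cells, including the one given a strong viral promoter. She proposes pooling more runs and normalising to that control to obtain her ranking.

Pooling and normalising is the usual remedy for weak reporters, but it cannot recover a signal from plasmid that scarcely entered. Bare polycarbonate delivers poorly to freshly spun INS-1 cells, probably because they adhere too slowly to seal the pores. Fibronectin or PVP is unlikely to help within minutes.

She should coat membranes with roughly 12 nm of alumina (atomic layer deposition, 90 °C), which should improve uptake dramatically. Because the evidence is limited, she should first compare coated and uncoated membranes at her five-minute delay, reading labelled plasmid immediately, and only then rank the promoters.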